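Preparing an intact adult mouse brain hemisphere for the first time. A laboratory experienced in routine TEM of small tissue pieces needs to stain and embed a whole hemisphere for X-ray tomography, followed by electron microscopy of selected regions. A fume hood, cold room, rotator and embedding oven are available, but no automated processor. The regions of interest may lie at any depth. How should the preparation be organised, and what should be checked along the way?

Use a protocol developed for whole brains, because routine TEM staining leaves the interior pale. A good choice is Song, Feng and Helmstaedter (Nature Methods, 2023), which can be done by hand. BROPA is an alternative, but is slower. Allow roughly six weeks per run, take exact times and temperatures from the hemisphere protocol, and complete a practice specimen first.

Perfuse with about 2.5% paraformaldehyde and 1.25% glutaraldehyde in cacodylate, then postfix cold for two days. Reject brains with retained blood or dissection damage.

The sequence is osmium, ferrocyanide, osmium, pyrogallol, osmium and uranyl acetate, mostly for a day to several days each. Separating osmium from ferrocyanide improves penetration, while pyrogallol avoids the gas bubbles of thiocarbohydrazide. Keep to the specified ferrocyanide bath, about 48 to 72 hours at 4 °C, and the osmium steps after it. Short baths can leave gradients, but ferrocyanide can also remove osmium from the surface inward, and several days at room temperature may disintegrate tissue. Use about 40 ml per bath, agitate gently and never shorten the washes. Keep osmium tubes sealed in secondary containers in the cold room. The tissue becomes brittle, so change solutions without lifting it.

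Dehydrate gradually into dry acetone, then infiltrate with low-viscosity epoxy over one to two weeks, working cold to delay thickening. Cure a resin blank first.

Check by micro-CT after the first osmium, before dehydration and after curing. Extend osmium staining if a pale core remains, since embedding makes it permanent. Finally, cut through the practice hemisphere and examine central and outer tissue by EM, because uniform X-ray density does not prove good membrane preservation. A pale or crumbling rim may mean too long in ferrocyanide.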